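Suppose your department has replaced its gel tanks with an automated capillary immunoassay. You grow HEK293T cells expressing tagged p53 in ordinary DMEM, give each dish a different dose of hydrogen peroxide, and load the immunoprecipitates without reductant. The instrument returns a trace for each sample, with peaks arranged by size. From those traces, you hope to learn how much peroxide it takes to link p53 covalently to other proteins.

Grow those cells in 1 g/L glucose beforehand, and treat them in it as well. At the customary 4.5 g/L, expect almost no complexes, whereas low glucose can bring them up to roughly what the oxidant diamide gives. Well-fed cells probably reduce the disulfides as they form, and no detector can recover a bond that has already gone. Nor will a last-minute switch to saline bring it back. The evidence amounts to a few blots, so run both media, each with untreated cells, and try overnight and longer adaptation.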